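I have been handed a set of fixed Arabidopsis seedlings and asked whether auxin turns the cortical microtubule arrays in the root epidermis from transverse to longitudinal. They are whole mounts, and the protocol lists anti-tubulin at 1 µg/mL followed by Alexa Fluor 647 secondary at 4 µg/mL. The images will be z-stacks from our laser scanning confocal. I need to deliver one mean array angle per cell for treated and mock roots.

Does that secondary concentration need changing? It would worry me if these roots were going for dSTORM. There, each molecule must be fitted separately, and an ordinary dose can swamp the fit with defocused fluorescence and coinciding blinks. I would then work down toward 0.04-0.1 µg/mL while watching continuity, and test the range myself because labs disagree about how well it works.

But these are confocal stacks. Nothing is being localized molecule by molecule, so dyes emitting together simply add signal, and the pinhole rejects most out-of-focus light. A mean angle does not require separating close neighbors, either. Diluting a hundredfold would just leave me with dim, noisy arrays.

I will stain at 4 µg/mL as written and include a control without primary. I will set the gain to avoid saturation, keep the settings the same for both groups, and project the slices covering each cell's outer cortex. Then I can measure orientation relative to the root axis in matching developmental zones and compare treatments with roots as the replicates.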